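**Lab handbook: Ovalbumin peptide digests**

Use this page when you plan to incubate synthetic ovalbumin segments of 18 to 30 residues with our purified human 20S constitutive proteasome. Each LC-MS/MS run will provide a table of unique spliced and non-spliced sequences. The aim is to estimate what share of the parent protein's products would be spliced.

1. Subtract enzyme-free products, because they arise without digestion.
2. Exclude products sharing junctions with faulty precursors in undigested stock, because digested impurities mimic splicing and escape step 1.
3. Confirm key products with independently synthesized substrate, since artifacts vanish when their impurity is absent.
4. Require eight residues throughout, so counts are comparable.
5. Separate products containing either substrate end from internal ones. Roughly half and one eighth, respectively, score as spliced, so pooling overstates protein splicing.
6. Report both shares, and base the ovalbumin estimate on the internal one.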